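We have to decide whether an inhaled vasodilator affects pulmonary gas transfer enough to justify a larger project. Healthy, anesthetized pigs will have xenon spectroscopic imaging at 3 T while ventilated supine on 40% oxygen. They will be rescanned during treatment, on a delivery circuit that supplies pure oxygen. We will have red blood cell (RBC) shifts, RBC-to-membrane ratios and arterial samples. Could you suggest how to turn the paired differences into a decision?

Change the design so that baseline and treatment use the same inspired oxygen. Your circuit switch alone will lower the RBC shift by about 2 ppm and lift the ratio by about a fifth. An inactive drug could thus seem to improve transfer and, if you used the human calibration, to reduce blood oxygenation. Pig shifts run the opposite way to human ones, and they keep moving when arterial saturation is already full. The mechanism is unsettled, but you can design around the effect.

1. Start with a drug-free check, ahead of any contrast agent. Scan after 20 minutes on 40% oxygen and after 20 minutes on 100%, measuring arterial oxygen pressure (PaO₂) before each scan. Return to 40% and scan when PaO₂ has regained its starting value. Keep breath-hold inflation identical.
2. Model the gas and RBC peaks as Lorentzian and the membrane peak as Voigt, seeding the fit from your averaged spectrum. Record the gas-referenced shifts, the RBC-membrane separation and the ratio. Compare each lobe with itself.
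3. Look for a separation that shrinks and then comes back. If it never shrinks despite higher PaO₂, examine the regional maps and leave my estimates aside. If it does not come back, investigate anesthesia duration or lung changes before dosing, because either could also pass for a drug effect.
4. Take the true baseline on the delivery circuit, with pure oxygen and no drug. Then dose and rescan, drawing a blood gas each time.
5. Calculate treatment minus this baseline for every pig.
6. The drug may itself alter PaO₂. Provided the check reversed, build a drug-free curve of shift against PaO₂, with intermediate oxygen levels in random order to reveal any bend. Use it to judge how much of the whole-lung shift change oxygenation could account for, without treating it as a regional oxygen map.

Base the decision about the larger project on the oxygen-matched differences alone.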